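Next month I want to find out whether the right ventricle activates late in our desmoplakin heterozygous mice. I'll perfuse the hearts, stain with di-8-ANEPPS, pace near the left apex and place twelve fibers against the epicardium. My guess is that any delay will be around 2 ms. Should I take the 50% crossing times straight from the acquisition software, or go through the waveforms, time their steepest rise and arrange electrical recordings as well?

I need the second option, because the first can produce a delay of just the size I'm hoping to find. In this preparation, right ventricular upstrokes often start fast and finish with a slow climb. That climb raises the total amplitude and pushes the 50% crossing later. On average, those sites trail electrode times by about 2 ms.

The slow part might be septum showing through the thin wall, or uneven activation within the wall. My procedure is the same either way.

1. I'll keep the fast dye and acquire at 10 kHz. Long sampling intervals could smear the two phases into one.

2. Before looking at a colored map, I'll expand all twelve upstrokes and mark each one that has two phases. Wild-type littermates get the same treatment.

3. I'll compute a Savitzky–Golay derivative for every channel, marked or not, and take its peak as the activation time. This picks out the initial fast phase and should roughly halve the error at marked sites, leaving about 1 ms.

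4. I'll subtract the derivative map from the 50% map. If the 50% times trail only at marked sites, that portion of the delay belongs to the timing criterion.

5. I'll record unipolar electrograms at the same positions and time the steepest downstroke. This settles whether the remainder is real, which matters because these right ventricles could truly be late.

It is tempting to knock 2 ms off the right-sided values and skip the work, but that average only tells me the scale of the problem. If the mutants have thickened right ventricles, I can't assume even that scale and must start from their own upstrokes.

I'll book the electrode amplifier and report both optical timings. A 1–3 ms delay at two-phase sites goes into the paper as conduction only if the electrodes agree.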